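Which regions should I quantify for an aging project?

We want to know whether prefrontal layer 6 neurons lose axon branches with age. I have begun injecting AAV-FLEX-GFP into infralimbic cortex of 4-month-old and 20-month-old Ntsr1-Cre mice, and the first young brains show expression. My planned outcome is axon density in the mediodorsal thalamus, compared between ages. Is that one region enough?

**Best answer:** Ordinarily you would let the driver define the layer and measure its known target, but that description comes from primary cortex and may fail in infralimbic cortex. Low thalamic density could reflect which cells you labeled.

Labs disagree about medial prefrontal Ntsr1-Cre labeling. One pattern, associated with GN220, is a small layer 5a population projecting heavily to accumbens, without layer 6 cells. The other, from a line listed as GN209, is predominantly corticothalamic layer 6 with some layer 5. Whether the founder accounts for this has not been tested.

Look up your founder, then check pilot brains at both ages. Amplify GFP by immunostaining and count labeled neurons. Place them using FoxP2 for layer 6 and the gap between calbindin and Ctip2 staining for layer 5a. Image accumbens as well as thalamus, divide axon length by imaged volume, and compare the targets within each animal.

If your cells are in 5a, consider FoxP2-Cre before committing the old mice. It captures prefrontal layer 6 better, although it includes some layer 5 and also labels axons in the ventral tegmental area.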